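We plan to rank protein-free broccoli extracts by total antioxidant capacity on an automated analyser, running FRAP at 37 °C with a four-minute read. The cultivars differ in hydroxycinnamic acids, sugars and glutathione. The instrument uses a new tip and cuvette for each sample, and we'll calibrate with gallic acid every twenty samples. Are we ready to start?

Carryover, the familiar analyser problem, is dealt with by your disposable tips and cuvettes.

However, you're ranking mixtures whose reactive constituents vary in proportion. When constituents reinforce each other inside an assay, its score reflects their ratio as well as their amounts, and recalibrating with a pure compound can't expose that.

Glutathione and your phenolic acids could do so, lifting a mediocre cultivar above a better one. With pure compounds at room temperature, a thiol that hardly registers in FRAP can double a phenol's response at just 2:1, and sometimes nearly quintuple it. Recycling may contribute, but its simple stoichiometry often underestimates the bias.

Those factors aren't established for your extracts or settings, so run a pilot. Assay extract, glutathione and their mixture at several ratios, holding final concentrations equal alone and mixed, and calculate 100 × (mixture − sum)/sum. Do likewise with a pure phenolic acid, since the extract may already be inflated. Repeat with CUPRAC, read at 450 nm after 30 minutes. If FRAP overshoots while CUPRAC stays within about 5%, rank the cultivars by CUPRAC.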